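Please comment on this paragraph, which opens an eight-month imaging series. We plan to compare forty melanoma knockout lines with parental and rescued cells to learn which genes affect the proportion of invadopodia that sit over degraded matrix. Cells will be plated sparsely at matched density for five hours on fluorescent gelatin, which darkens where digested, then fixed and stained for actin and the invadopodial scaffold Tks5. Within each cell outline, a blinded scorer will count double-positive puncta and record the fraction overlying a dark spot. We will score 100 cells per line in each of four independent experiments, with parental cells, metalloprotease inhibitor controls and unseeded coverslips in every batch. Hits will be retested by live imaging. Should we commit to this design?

The main thing to test is whether a fixed image can deliver your proportion, given that invadopodia turn over while holes in gelatin are permanent. Typical structures last tens of minutes to hours and need some minutes to produce visible darkening. Five hours therefore allows several rounds of formation and digestion, with room for the fraction to move in either direction.

A knockout could shift that fraction by changing lifetime or cell movement as well as proteolysis. For example, with a twenty-minute digestion lag, shortening life from sixty minutes to thirty would lower the score from two thirds to one third. That would undermine a claim about protease activity, but you ask which genes affect the proportion, so it would be a true hit. Your live imaging is well suited to separating those routes.

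Could old holes swamp the measurement? Ten puncta replaced hourly, each clearing about a square micrometre, would leave fifty square micrometres under a cell covering around a thousand. Clustering will raise the overlap, but wholesale exhaustion of the gelatin looks unlikely, and sparse plating limits holes inherited from neighbours. Coating defects could mimic digestion, but the unseeded coverslips and inhibitor controls expose those in every batch. Requiring both actin and Tks5 also keeps the denominator independent of whether digestion has occurred.

As for precision, five to ten puncta per cell gives 500 to 1,000 per line in each experiment. Even allowing for correlation within cells, sampling error should be a few percentage points, and four independent experiments should reveal shifts of roughly fifteen points if batches are reasonably consistent. Forty comparisons may produce a chance hit or a clonal oddity, which rescue and retesting address. A line with almost no puncta would be evident from the counts you already record.

Finally, 16,000 knockout cells at a minute or two each take about 270 to 530 hours. Even doubled for rescued lines, that is heavy but feasible over eight months.

I am fairly confident that this design answers the question you have posed. Commit to it as written.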